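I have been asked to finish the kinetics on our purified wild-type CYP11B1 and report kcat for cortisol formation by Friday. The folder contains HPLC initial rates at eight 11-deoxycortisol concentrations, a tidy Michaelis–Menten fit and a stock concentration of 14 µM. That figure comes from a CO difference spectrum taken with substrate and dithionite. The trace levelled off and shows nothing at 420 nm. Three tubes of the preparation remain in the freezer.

Since kcat is Vmax divided by enzyme concentration, I need to trust that 14 µM, and I can't yet. Dithionite leaves some CYP11B1 ferric even when substrate is saturating, and the CO complex that does form is unstable. Ferric heme binds no CO and cancels out of a difference spectrum, so the clean plateau proves little. If only half was detected, my kcat would be twice the truth. There is no established correction factor, so I will remeasure.

I'll make two samples of roughly 1 µM in 50 mM potassium phosphate, pH 7.4, with 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Working at room temperature in 1 cm cells, I'll take absolute spectra against a matched enzyme-free blank after each addition. I expect a starting peak near 417.5 nm. One near 392 nm would suggest that something is already bound.

The first sample stays unreduced and gets 400 µM 11-deoxycorticosterone from concentrated DMSO stock. Its peak should move to about 392 nm and stay unchanged with extra steroid. If a low-spin shoulder lingers, I'll look for leftover imidazole. The stock in µM is then A393 × dilution / 0.096.

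The second gets 5 mM Cymal-5 and no steroid, because this detergent lets the wild type convert fully. I'll add a few grains of fresh dithionite, record, bubble CO gently and scan until the 448 nm peak stops rising. A remaining 392 nm peak would mean unreduced enzyme, and a 420 nm bump would suggest inactive P420. With neither present, I'll subtract the pre-CO scan and use (ΔA450 − ΔA490) × dilution / 0.091.

Then I'll compare the answers. Should reduction stall or P420 grow, the CO figure is only a minimum and I'll use A393. That needs pure protein and a clean shift, since its coefficient is generic and it can count inactive heme. Only then will I divide Vmax. Any repeat incubations must be free of Cymal-5, which may bind like a substrate.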